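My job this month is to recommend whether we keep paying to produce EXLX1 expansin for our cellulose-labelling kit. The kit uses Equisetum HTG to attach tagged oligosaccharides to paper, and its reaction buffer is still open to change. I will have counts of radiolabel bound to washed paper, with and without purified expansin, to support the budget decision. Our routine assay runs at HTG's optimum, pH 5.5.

The routine assay would steer me towards cancelling, because 5.5 is where EXLX1 makes no significant difference. It helps most at 4.5 and moderately at 6–6.8, and our kit could use either range. I therefore need triplicates at 4.5, 5.5, 6.0 and 6.8, each with and without 0.013 mg/mL expansin, all stopped in the linear phase. I'll calculate added product alongside fold stimulation, since multiplying a tiny baseline may buy us little. I'll recommend continued funding if the best condition with expansin beats the best without it by enough to cover production.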